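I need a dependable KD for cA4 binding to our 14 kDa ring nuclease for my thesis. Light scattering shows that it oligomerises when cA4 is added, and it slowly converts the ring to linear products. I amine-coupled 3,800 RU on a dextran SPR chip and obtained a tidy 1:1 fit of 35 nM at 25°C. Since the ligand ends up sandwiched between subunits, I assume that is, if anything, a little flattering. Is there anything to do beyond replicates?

An SPR signal decays whenever mass leaves the chip, whether as intact ligand or as fragments. Crowded, randomly coupled subunits can form active nuclease, so your fitted off-rate may include cleavage. The intrinsic affinity could be tens of times tighter than measured, and sandwiching need not add any tightening. Replicates would reproduce that error.

1. Make six surfaces from twofold protein dilutions spanning 1 µM to roughly 30 nM. Check that Rmax = immobilised RU × ligand mass/protein mass is measurable. For you, 100 RU gives at most about 9 RU.
2. Obtain fully 2′-fluoro cA4 and verify by HPLC that your enzyme leaves it intact.
3. Run each ligand on all surfaces by single-cycle kinetics, with threefold steps from 0.1 to 200 nM, 120 s injections and 600 s dissociation.
4. Plot KD against loading. Report the value where native cA4 levels off on sparse surfaces, checking that the analogue agrees throughout.

If signal disappears before the curve flattens, report an upper bound. This behaviour has been inferred for just one enzyme, so let your own plot establish its size.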